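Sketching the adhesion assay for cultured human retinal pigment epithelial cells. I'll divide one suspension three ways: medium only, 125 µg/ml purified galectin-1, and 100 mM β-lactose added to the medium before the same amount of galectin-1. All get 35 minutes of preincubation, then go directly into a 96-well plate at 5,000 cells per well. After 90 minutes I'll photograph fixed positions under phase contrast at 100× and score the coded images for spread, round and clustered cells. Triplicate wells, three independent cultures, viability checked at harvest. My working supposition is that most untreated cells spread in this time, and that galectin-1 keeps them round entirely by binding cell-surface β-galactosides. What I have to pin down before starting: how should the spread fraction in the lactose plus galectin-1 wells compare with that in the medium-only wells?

Lactose at 100 mM adds roughly 100 mOsm to a medium of about 300, and it stays with the cells for about two hours. Could that keep them round by itself? Cultured epithelial cells generally tolerate a rise of this size, shrinking modestly and then beginning to recover their volume. Spreading might lag slightly, but 90 minutes and a simple spread-or-round score leave room for that. Any lag would also work against rescue, so it could not make galectin-1 look falsely carbohydrate-dependent.

The competition itself is heavily in the sugar's favour. Galectin-1 at 125 µg/ml is roughly 9 µM in binding sites, so lactose is in about ten-thousandfold excess and a few hundred times above its dissociation constant. Because it goes in first, very little lectin should reach cell-surface glycans.

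If my supposition is right, the spread fraction with lactose plus galectin-1 should be about the same as with medium only. Most cells should spread in both, with little clustering, while galectin-1 alone should leave them largely round.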